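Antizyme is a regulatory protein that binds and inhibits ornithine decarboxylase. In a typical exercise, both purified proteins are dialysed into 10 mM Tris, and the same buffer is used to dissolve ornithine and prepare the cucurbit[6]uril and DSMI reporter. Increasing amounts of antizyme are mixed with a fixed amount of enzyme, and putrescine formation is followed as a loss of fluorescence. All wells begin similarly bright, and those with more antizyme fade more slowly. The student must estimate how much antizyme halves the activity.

These traces can be analysed directly. Inhibitor assays with this reporter become unreliable when the additions carry DMSO, because even a few hundredths of a percent displaces an appreciable share of the dye from its host. Here every component is supplied in aqueous buffer, so that competition cannot arise, and the slower fading is read in the ordinary way.

Fit a straight line to the early part of each trace. Subtract the slope of the corresponding enzyme-free blank, which should contain the same amount of antizyme and remain bright. Then calculate the remaining activity as the corrected slope with antizyme divided by the corrected slope without it. Use a region in which putrescine standards give an approximately linear response.

Plot the remaining activity against antizyme concentration and find where the curve crosses one half. Report that value with the enzyme and ornithine concentrations and the spread among replicates. The enzyme concentration matters because antizyme binds tightly, so the amount required depends on how much enzyme is present.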